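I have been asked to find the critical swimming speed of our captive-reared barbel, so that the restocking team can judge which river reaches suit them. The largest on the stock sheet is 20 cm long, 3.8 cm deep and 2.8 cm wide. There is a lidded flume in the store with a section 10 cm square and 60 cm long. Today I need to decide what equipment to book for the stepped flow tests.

The team will set my numbers against real currents, so absolute values matter. First I need to know how much of the section a fish fills.

Its cross-section is A = π × 3.8 × 2.8 / 4 = 8.4 cm², which is 8.4% of the stored flume. Convention accepts anything under 10%, but around this level I could lose a fifth or more of the speed. The likely reasons are that water accelerates unevenly past the body and that a confined fish substitutes quick beats and bursts for wider strokes. Seeing the tail clear the walls would not rule that out.

Could I fix it afterwards? The solid-blocking multiplier is 1 + 0.4(L/T)b^1.5, with L the body length, T its thickness and b the blocked fraction. It adds about 7% here, which would leave most of the shortfall. I need a bigger section.

I will aim for b = 0.02. A square section then needs a side of √(A/b), which rounds up to 21 cm. If no pump can drive that, I will insist on less than 5%, meaning 13 cm at the very least.

Next comes length. Sixty centimetres is only three body lengths, which could by itself cost a tenth or more. I will ask for at least 80 cm between screens so that fish can burst and regain position.

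If I end up with the narrower option, I will swim size-matched barbel in it and in a borrowed section near 2%, calibrating each and keeping increments and fatigue criteria the same. The stored flume is no use as a reference, since two cramped sections can agree and both be low.

I also want an overhead camera. Amplitude flattening as beat frequency climbs, or extra scatter among fish, would suggest confinement. Repeated surging and retreating points to narrowness, and unusually fixed station holding points to shortness.

These limits come from young grass carp, and 5% has not been shown to be safe. Barbel hug the bottom, so I must recheck the limits for them.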